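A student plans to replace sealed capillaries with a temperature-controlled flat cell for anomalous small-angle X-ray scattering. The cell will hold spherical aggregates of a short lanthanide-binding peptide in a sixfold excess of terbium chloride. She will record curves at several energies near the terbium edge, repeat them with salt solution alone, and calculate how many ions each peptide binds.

**Will a homogeneous peptide–terbium sphere give the right count?**

No. Expect roughly ten times too many ions per peptide, probably because unbound salt gathers in the aggregates and gets credited to the peptide.

**Why doesn't subtracting the salt solution prevent this?**

Subtraction removes the bulk liquid's scattering. Any terbium concentrated inside the particles still contributes, bound or not, whichever cell holds them.

**What should she fit?**

She should fit spheres containing a peptide–terbium complex, peptide-free terbium chloride and water, then quote the complex's ratio alone as her model-based estimate.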